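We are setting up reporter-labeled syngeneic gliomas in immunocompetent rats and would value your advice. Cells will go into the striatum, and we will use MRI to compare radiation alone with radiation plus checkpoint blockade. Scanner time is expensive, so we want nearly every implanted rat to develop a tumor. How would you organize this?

Find out first whether the labeled cells engraft consistently, since reporters can provoke rejection. If they do, leave host immunity alone.

If they don't, temporary CD8 depletion is worth testing. In mice, one 200 µg intraperitoneal dose at inoculation lets an antigenic pancreatic line establish reliably under the skin, and CD8 cells return in approximately three weeks. Rat brain requires its own antibody, dose and timing.

Compare a validated rat CD8-depleting antibody with its isotype, tracking take and blood counts near day 3 and every week. Require better take, clear depletion and near-complete recovery before treatment. If gliomas would reach humane endpoints first, redesign.

Even full recovery cannot certify a normal response. Some mouse models lose their cures from radiation plus anti-CTLA4 after a brief immune block at implantation, though we don't know that this happens three weeks after anti-CD8.

So if you deplete, reserve scans for undepleted rats treated identically at similar tumor volumes. Compare CD103 on tumor-specific CD8 cells in both groups' tumors, where reagents allow, and keep the combination under consideration unless it also fails in undepleted rats.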